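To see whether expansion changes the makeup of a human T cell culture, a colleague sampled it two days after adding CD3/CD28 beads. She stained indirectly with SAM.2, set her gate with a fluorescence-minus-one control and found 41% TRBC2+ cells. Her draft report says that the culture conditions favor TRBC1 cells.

These cells were just activated, which lowers surface receptor, and SAM.2 can undercount even resting cells. Her control cannot reveal missed positives. She should co-stain TRBC1 and TRBC2, trying JX1.1 or KFNM. Because clone performance varies between laboratories, she must first confirm two distinct clusters with few double negatives in resting cells from several healthy donors. She should then report TRBC2+ and double-negative cells as percentages of all live αβ T cells. Normalizing to single positives leaves bias, and counting TRBC1-negative cells as TRBC2+ is unsafe after activation.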